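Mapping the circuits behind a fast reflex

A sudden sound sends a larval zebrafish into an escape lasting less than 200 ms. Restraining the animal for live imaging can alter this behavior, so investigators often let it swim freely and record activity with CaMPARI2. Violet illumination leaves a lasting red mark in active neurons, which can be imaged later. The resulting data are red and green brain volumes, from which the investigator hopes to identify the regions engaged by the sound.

Begin a short light pulse 500-750 ms after each stimulus. It may seem safer to illuminate the moment the escape ends, but the capacity for conversion does not peak at once. Pulses starting at 250 ms produce less enrichment and greater variation among fish, and can forfeit a third to a half of the enrichment in the most responsive regions. Calcium accumulation and a slow transition in the indicator are the likely, though unconfirmed, causes.

1. **Set the timing.** The usual choice is 250 ms of 405-nm light beginning at 750 ms. A 125-ms pulse beginning at 625 ms offers finer timing at the cost of smaller fold changes.
2. **Validate it locally.** These values rest on regional averages for one behavior and one line, and findings elsewhere are mixed. Test 250, 500, 750 and 1,000 ms with about ten fish per onset, looking for strong, reproducible labeling in regions chosen in advance. Repeat this for slower behaviors or other indicator variants.
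3. **Build the dose gradually.** Deliver about 100 pulses, totaling 12.5-25 s at a measured irradiance near 1.1 W/cm². A few long exposures give noisier maps.
4. **Rest the animals.** Allow about 45 s between sounds, and expect some habituation regardless.
5. **Match the controls.** Use the same sounds and dose, but terminate each pulse at sound onset. Light alone does not reproduce the state of a repeatedly startled fish.
6. **Quantify enrichment.** Register each brain to an atlas, find the red/green ratio R of every region, and express it as log2(R / median control R).

In a sound preparation, auditory and reticulospinal regions are among the most enriched. When they are not, examine the delay before adding light. Verify also that the relevant cells express the indicator and that both groups escape at similar rates. Behaviors that are light-sensitive or loosely timed may be better mapped with pERK or immediate early genes.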